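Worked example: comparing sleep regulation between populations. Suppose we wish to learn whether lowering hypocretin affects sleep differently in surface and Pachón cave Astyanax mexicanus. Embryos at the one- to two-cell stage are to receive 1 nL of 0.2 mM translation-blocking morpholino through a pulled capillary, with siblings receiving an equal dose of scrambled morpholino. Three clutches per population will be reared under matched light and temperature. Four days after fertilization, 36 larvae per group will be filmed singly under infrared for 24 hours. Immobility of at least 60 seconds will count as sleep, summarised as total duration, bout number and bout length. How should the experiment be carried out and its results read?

Since sleep is scored as immobility, anything that makes a larva sluggish could imitate it. Puncture, injected volume, carrier and any tracer dye are shared with the scrambled controls, as are the plates and rearing water. Sequence-specific toxicity is not shared, but 1 nL at 0.2 mM is 0.2 pmol, roughly 1.7 ng, a modest dose at which widespread damage is unlikely. Toxicity sufficient to add much apparent sleep should also show as poor swim bladder inflation, deformity or slower waking movement. Injection itself could shift baseline sleep unequally in the two populations, which a group of uninjected siblings would reveal.

The morpholino must also work comparably in both forms. Growth dilutes it, but morpholinos resist nucleases and partial knockdown at four days is plausible. Mismatches near the start codon could weaken binding in one population, although they are unlikely in so short a target and are easily excluded by sequencing. Hypocretin immunostaining is the appropriate check of knockdown, because translation blocking need not reduce the mRNA.

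Infrared lighting can warm small wells, and evaporation concentrates their contents. With controlled water temperature and all groups interspersed on each plate, neither should generate a treatment difference.

The experiment can therefore proceed essentially as planned. Drop size should be calibrated in oil, clutches split between treatments, and normally developed larvae acclimated to the wells before the 24-hour recording under the usual light cycle. Tracking should be confirmed to detect pale cave larvae as reliably as pigmented ones. The key result is the population-by-treatment interaction for total sleep, accounting for clutch, with bout number and length indicating changes in initiation or maintenance. The likeliest outcome is increased sleep in the short-sleeping Pachón larvae, with a smaller or undetectable change in surface larvae. Given comparable knockdown and normal waking speed, that would support a greater contribution of hypocretin to wakefulness in cavefish.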